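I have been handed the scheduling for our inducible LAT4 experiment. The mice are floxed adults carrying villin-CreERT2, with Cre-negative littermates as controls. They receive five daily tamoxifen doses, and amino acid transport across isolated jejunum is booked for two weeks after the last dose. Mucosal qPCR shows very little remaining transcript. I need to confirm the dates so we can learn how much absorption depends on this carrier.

My first check is whether the cells that made the transporter before deletion will still be there on assay day. Here they will not. We are measuring jejunum, where absorptive cells are replaced in roughly three to five days, and this driver also recombines in the crypt stem cells that supply them. Two weeks allows several rounds of replacement, so even very stable LAT4 will have been shed with the old cells.

I would decide differently for kidney. Tubular cells persist and can carry this protein for weeks after its mRNA falls, particularly in cortex. There I would allow about five weeks and verify cortical loss separately. That reason for delay does not apply to our tissue, so I am keeping the booking.

Both genotypes will get the same tamoxifen course and feeding schedule, and I will compare transport in matching jejunal segments. I will save adjacent mucosa for the usual immunoblot, calculating depletion as one minus the normalized knockout-to-control ratio. I can confirm the dates today.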